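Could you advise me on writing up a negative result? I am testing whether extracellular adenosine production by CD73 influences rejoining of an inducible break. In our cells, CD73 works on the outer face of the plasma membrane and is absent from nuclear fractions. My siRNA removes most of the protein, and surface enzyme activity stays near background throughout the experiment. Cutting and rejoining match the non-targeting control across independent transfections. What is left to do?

You can go ahead with the analysis. Knockdowns can mislead when a protein works at the break itself, because a few surviving molecules may supply that one site. Those cases need occupancy and a local mark followed by ChIP. Your enzyme works at the cell surface, where you have already measured its suppression, so ChIP would add nothing.

Plot rejoining normalized to initial cutting, give the difference from control with its confidence interval, and show the blot and activity data alongside. Report that strongly reducing CD73 activity did not detectably alter rejoining under these conditions.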